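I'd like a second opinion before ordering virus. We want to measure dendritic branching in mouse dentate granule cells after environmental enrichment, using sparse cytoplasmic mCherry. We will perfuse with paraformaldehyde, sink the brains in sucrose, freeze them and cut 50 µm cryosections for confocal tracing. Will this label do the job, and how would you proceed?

Soluble reporters stay visible in brain that is fixed with paraformaldehyde before freezing. The trouble with mCherry arises in fresh-frozen sections that are air-dried and run through ethanol and xylene, as for laser capture, where seeing dendrites calls for a transmembrane fusion. Your mice will be perfused first, so cutting frozen sections gives you no reason to change labels. Order the mCherry virus, keep the labeling sparse enough to separate neighboring trees, and then perfuse, cryoprotect, section and trace as you planned.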